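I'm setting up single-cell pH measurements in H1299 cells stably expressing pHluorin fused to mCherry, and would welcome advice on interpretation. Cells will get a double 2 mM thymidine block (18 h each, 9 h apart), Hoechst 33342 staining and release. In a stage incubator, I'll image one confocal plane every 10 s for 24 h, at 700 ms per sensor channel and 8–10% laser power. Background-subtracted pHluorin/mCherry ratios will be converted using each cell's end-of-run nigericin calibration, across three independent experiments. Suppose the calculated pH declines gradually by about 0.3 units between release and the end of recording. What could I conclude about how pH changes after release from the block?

Let's follow one cell. It has endured two rounds of replication stress, taken up a DNA-binding dye, and is now scanned every 10 seconds. That makes 8,640 time points at 1.4 seconds each, or about 3.4 hours of scanning, with little recovery between exposures. The laser percentage doesn't tell us the dose, but this schedule makes phototoxicity a serious prospect. Our cell may stall in S or G2 and acidify as it deteriorates, so time since release may no longer represent cycle position.

Now let's follow the sensor. Rising expression largely cancels because the fluorophores are fused, but unequal bleaching doesn't. Near the sensor's midpoint, 0.3 units corresponds to roughly a 25–30% ratio change. An excess pHluorin loss of only about 0.004% per frame would produce that, before allowing for replacement by new protein. Nigericin calibrates only the final, bleached sensor, so earlier ratios would read too alkaline and create a smooth apparent decline. Faster mCherry bleaching would instead hide acidification. Three experiments would reproduce either bias.

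We therefore can't conclude that pH normally falls after release. The decline could readily be bleaching, light-induced acidification or both, and separating these needs a test. We should compare neighbouring fields imaged only at the start and end, checking ratios and division, and calibrate sister dishes at both times. Running the same exposures on pH-clamped cells would estimate bleaching. Then we can omit Hoechst, image every 5–15 minutes at minimal power, and align traces to mitosis, trusting the decline if it persists in normally dividing cells.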